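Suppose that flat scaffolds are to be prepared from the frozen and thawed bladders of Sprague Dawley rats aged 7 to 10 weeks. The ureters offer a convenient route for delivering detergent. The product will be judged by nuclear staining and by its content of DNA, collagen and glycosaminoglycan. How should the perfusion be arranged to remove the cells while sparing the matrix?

These measurements come from tissue that has spent hours in flowing detergent, and they depend strongly on how that fluid gets out. If the urethra is the only exit, the organ fills. Although distension might seem helpful for penetration, it leaves two to three times as much DNA per wet weight as drainage through a cut apex. Collagen is also lower by a third to a half, and glycosaminoglycan by a half to three quarters.

Prepare the scaffolds as follows.

1. Remove the apex before starting the pump. This is the most important step, and it keeps both matrix components close to native levels.
2. Cannulate both ureters and set the pump to 3 ml/min.
3. Deliver 1% Triton X-100 for 6 hours, deionized water for 1 hour and 1% SDS for 2 hours.
4. Wash the tissue thoroughly.

In an opened bladder, this timing leaves about half as much DNA as 7 hours of Triton with 1 hour of SDS, and it clears nuclear material visible with DAPI. In a filled bladder, the same adjustment halves glycosaminoglycan while nuclear material persists.

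Before a full batch, process a few bladders each way on one schedule. Compare DAPI staining and wall thickness, and express DNA and collagen per dry weight, because water content can influence the difference. Even opened tissue holds roughly 40 ng DNA/mg wet weight, which probably exceeds the conventional ceiling of 50 ng/mg dry weight. Nuclease is worth trying if that ceiling matters, though its value here is unproven.

Why does filling do worse? The cause is not known. Pressure may injure collagen while slowly exchanged detergent lets nuclear debris resettle, or the cut edge may admit detergent directly into the wall. If the latter is true, freely draining an uncut organ might fall short. Cutting serves in either case, so for flat scaffolds, remove the apex.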